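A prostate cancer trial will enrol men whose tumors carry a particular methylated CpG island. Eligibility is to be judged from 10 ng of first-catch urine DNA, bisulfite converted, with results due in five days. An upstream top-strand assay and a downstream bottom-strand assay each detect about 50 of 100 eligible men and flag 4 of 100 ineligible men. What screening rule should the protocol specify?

Although both assays ask the same biological question, they put it to different molecules in a sparse sample. Where only a handful of informative molecules exist, chance probably decides which test receives any, and a negative is a weak contradiction of a positive.

With few tumor fragments in the urine, a man may thus register upstream alone or downstream alone. Using one assay would turn away suitable volunteers, and demanding agreement would turn away still more.

Separate regions and strands of one island often identify substantially different men at this input, so the forecast should sit near independence. That value is 50 + 50 − 25 = 75. Allow for shared tumor shedding by counting only 0.7 of the 25 additional men, which gives about 68. Wrongly admitted men accumulate as well, from 4 to nearly 7 per 100 ineligible candidates.

Specify two short amplicons run on everyone, with either sufficient for a positive call. Since the discount is poorly established and varies between pairs, first check both rates on urine from men of known tumor status, and confirm that the trial can tolerate the additional wrong admissions.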